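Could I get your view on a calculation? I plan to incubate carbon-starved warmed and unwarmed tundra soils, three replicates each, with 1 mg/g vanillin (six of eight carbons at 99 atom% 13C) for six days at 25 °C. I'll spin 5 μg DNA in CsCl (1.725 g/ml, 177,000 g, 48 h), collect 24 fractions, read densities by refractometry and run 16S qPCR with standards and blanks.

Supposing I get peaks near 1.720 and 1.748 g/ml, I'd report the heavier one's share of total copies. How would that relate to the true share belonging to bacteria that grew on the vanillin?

The gradient responds to buoyant density, which rises with both 13C content and GC content, while qPCR counts the 16S copies at each density. The first question is therefore whether unlabelled, GC-rich genomes could make the heavy peak.

Unlabelled DNA bands at approximately 1.660 plus 0.098 times its GC fraction. A peak at 1.720 g/ml corresponds to about 61% GC, which is reasonable for soil. Reaching 1.748 would require about 90%, well beyond the roughly 75% upper limit for bacterial genomes. Without incorporation, there would be one broad peak with a shoulder towards 1.73 and a small tail, but no separate peak at 1.748. Full labelling adds about 0.036 g/ml, so growth on vanillin with three quarters of its carbon labelled should add about 0.027. That closely matches the supposed separation of 0.028.

Some growers could be hidden in the light peak if they have low GC content or use mostly unlabelled carbon, including vanillin's two unlabelled positions. However, starved soil given a substantial dose should favour growth largely on vanillin, and the near-maximal shift fits that. Several doublings would also leave little of the original unlabelled DNA in those populations. Conversely, cross-feeders could acquire label over six days, but their carbon is usually more diluted, and they are unlikely to rival the primary consumers. These effects blur the boundary and work in opposite directions.

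The heavy peak's share should therefore be a reasonable approximation of the share of 16S copies belonging to bacteria that grew on vanillin-derived carbon. Copies should be summed across each peak, with fractions spaced roughly 0.004 g/ml apart giving adequate resolution, and an unlabelled-vanillin gradient would refine the small background correction. The result describes gene copies at day six, so it should not be presented as a share of cells or of the original community.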